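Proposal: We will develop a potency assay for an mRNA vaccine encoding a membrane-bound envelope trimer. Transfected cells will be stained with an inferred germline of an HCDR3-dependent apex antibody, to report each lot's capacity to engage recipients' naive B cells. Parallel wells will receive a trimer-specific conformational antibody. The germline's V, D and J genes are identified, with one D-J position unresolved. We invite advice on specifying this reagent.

Review: Most readers will ask whether the expressed trimer folds properly, but the conformational antibody already addresses that. I would look at the use of one person's molecule as a reference for everyone. If the thing represented is made afresh, and partly at random, in each person, fidelity to the original source gives no assurance of being typical.

Recipients' D-J junctions are made in just this way. Alignment would address only the source donor's rearrangement, and defaulting to the mature residue may inflate staining. Lots could then be credited with an activity that they lack against common precursors, although the evidence for this bias is narrow.

The proposal should specify the unresolved residue as the one most frequent in unexposed human repertoires. Revert what is clearly templated, and write a search pattern from the D motif to the anchored end of HCDR3, keeping the spacing. Put a wildcard at the unresolved position, and permit germline or mature residues at mutated D positions. Search long HCDR3s from several deeply sequenced donors, counting each clonotype once per donor. Report each amino acid's share of the matches, noting any near tie, and adopt the leader even if it is neither mature nor D-encoded and dims the staining.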